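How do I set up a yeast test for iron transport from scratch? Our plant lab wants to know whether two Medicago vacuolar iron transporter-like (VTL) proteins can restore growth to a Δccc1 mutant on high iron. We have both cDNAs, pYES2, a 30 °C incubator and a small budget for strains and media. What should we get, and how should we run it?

Best answer: "A Δccc1 mutant" specifies one gene and leaves the rest of the genome open. Laboratory lineages differ at many other sites, and a complementation test that works in one may show nothing in another.

The easy purchase would be the BY4741 deletion-collection strain. Yet some plant VTLs that rescue in DY150, a W303 derivative, don't rescue in BY4741 at all. This is unexplained and rests on little evidence, but it means that the easy purchase could make active proteins look dead.

So start with DY150 Δccc1 and its wild-type parent, even if that means writing to another lab. Deleting CCC1 in a different W303 strain is a fallback that you would need to validate.

Transform the mutant with each candidate in pYES2, with empty vector and with Arabidopsis VIT1, and give the parent empty vector. Spot fivefold dilutions on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4. Iron should suppress the empty-vector mutant while the positive controls grow, and any clear gain over that mutant counts as rescue. If BY4741 is all you can get at first, leave its negatives uninterpreted until you have repeated them in DY150.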